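When black soldier fly larvae are reared in bulk on moist, unsterilised feeds, diets in the same room can run at very different temperatures. Spent grain and rapeseed cake heat early, while chicken feed warms late. Cores can differ by over 20 °C around day three yet read much the same by day seven. Microbial and larval metabolism is the likely, though untested, heat source. If you rely on room temperature or a harvest reading, you can miss this gap and attribute growth differences to nutrition when temperature also differed.

1. Check your setup. Run three boxes per diet at your usual scale, with chicken feed as a control. Record core, edge and room temperatures daily from day zero to harvest. Weigh a larval sample daily and note where larvae gather, since they may not experience the core temperature. If diets differ in temperature no more than replicate boxes do, compare growth as usual. If they diverge, follow the steps below. This check shows whether temperatures differ, but not why growth does.

2. Report performance as the combined effect of the feed and the conditions it generates. Plot temperature alongside larval weight. If you have only a harvest reading, say that earlier temperatures are unknown.

3. Keep both heat and nutrition open as explanations. Extreme heat may stunt larvae on spent grain, but this is not established. Its fibre could instead both trap heat and resist digestion, so that a hot core accompanies stunting without causing it. Warmth may even speed growth. Larvae grow fairly well on hot rapeseed cake and poorly on cool shrimp waste.

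4. To separate heat from nutrition, the first thing to try is running each diet with and without cooling. Hold ration, moisture and larval density constant, confirm that the cooled temperature curves match, and count survivors. Compare each diet with its own uncooled boxes. If cooling improves growth beyond box-to-box scatter, overheating is implicated. If growth stays poor, heat alone does not explain it. This approach is unproven, and cooling may also alter microbial breakdown and pH.

This pattern is known from week-long rearing with roughly 10,000 larvae per box at about 27 °C, and bran-based feeds also heat. Whether it holds at other batch sizes, depths, densities or aeration levels is not established. Mussels and shrimp waste barely warm and finish about 10 °C cooler than the other feeds, so overheating cannot explain their poor growth.

If you only need yield, compare total harvest weights under your actual production conditions, because self-heating is part of the result. If you want to rank nutritional value, record temperature daily and withhold that ranking wherever the curves diverge.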